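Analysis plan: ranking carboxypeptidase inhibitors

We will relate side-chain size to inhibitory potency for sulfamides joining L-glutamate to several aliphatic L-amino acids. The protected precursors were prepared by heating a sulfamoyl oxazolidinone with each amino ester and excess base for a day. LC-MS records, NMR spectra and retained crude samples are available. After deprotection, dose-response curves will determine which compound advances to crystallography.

No compound will be ranked until its diastereomer ratio is known. The coupling conditions may invert α-centres, so apparent side-chain effects could reflect different proportions of the active isomer. A correct mass cannot exclude this. Because the evidence is narrow and the mechanism unconfirmed, we will measure every precursor.

Paired α, β or carbonyl carbon signals will be treated as possible diastereomers. Crude and purified samples will be quantified by HPLC, with separation confirmed by spiking in a reference made from one D partner. Chiral HPLC will establish enantiomeric purity.

Mixtures will be resynthesized without hot base. The glutamate ester hydrochloride, about 2 M in acetonitrile, will be heated with 3.3 equivalents of sulfuryl chloride at 60 °C for 24 hours, with acidic gases trapped. After evaporation, stirring with ether, filtration and concentration, the chloride will be combined with 1.1 equivalents of partner hydrochloride in ice-cold dichloromethane. Triethylamine will go in last, starting at 1.3 equivalents and rising towards 2.1, cold, if conversion stalls. After 30 minutes at room temperature, products will be washed, chromatographed and rechecked.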